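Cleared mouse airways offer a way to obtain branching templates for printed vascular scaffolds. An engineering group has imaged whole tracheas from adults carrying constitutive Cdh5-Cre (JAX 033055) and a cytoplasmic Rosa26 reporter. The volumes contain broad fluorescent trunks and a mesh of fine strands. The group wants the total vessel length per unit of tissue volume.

Most people would first skeletonize everything fluorescent. However, fluorescence follows past Cre activity, which here includes nearly all nodose and dorsal root ganglion neurons, probably from embryonic expression. Vagal sensory axons enter the airway and probably carry reporter. Thus, traced length = vessel length + labeled axon length.

Remove the second term by tracing only CD31-stained tubes, then divide by tissue volume. Axonal labeling is inferred, so check nodose neurons with NeuN and strands with an axonal stain. Stellate sympathetic neurons are spared. Tie2-Cre spares dorsal root ganglion neurons, but needs checking here.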